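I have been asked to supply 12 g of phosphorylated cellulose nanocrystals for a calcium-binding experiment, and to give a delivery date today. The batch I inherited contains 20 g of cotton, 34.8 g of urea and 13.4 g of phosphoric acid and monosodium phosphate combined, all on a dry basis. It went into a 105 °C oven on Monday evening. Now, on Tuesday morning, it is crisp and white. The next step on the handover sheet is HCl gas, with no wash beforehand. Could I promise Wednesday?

No, because my date depends on when the urea is gone. It decomposes slowly at this temperature, so more than half is probably still there. If I admit HCl now, I should expect the cotton to blacken almost at once, even at room temperature, and washing won't bring it back.

I need an endpoint I can weigh. My dry solids totaled 68.2 g, and subtracting the urea leaves 33.4 g, plus a little retained ammonia. I'll keep the oven ventilated and plot mass divided by 68.2 g. I expect a straight decline until around 36 hours, then a tail to around 55 hours as labile products break down. I'll budget 72 hours and stop when the curve is nearly flat, since endless heating acidifies and browns the cotton.

That takes me to Thursday evening. Then I'll blend it, let it regain about 6% moisture and gas a pinch first, because the tolerable residue level is unknown. Hydrolysis, neutralization, washing and microfluidization still follow. Recovering roughly two thirds would cover the request, so I'll promise next week.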